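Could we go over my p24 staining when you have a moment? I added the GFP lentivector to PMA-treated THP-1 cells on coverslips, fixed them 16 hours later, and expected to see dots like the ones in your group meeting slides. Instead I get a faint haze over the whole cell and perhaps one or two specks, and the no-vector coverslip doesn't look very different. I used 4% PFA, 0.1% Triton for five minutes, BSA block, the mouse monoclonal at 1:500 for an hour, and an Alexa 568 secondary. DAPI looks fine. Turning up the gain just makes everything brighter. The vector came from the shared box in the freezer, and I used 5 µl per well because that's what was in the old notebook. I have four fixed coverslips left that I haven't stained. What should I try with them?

Most likely there are too few particles, given the unknown titer and late fixation, and the haze is background. Restaining won't fix that, so test before using all four.

1. Settle some vector on poly-L-lysine glass for 30 minutes, then fix and stain alongside a known good prep. Dots only with the good prep implicate your stock. None with either implicates the staining or imaging.

2. If you see dots, stain two coverslips, ideally one without vector. Block with 10% human serum, since THP-1 Fc receptors bind antibodies, and use primary at 1:100 overnight at 4°C.

3. Take confocal stacks with a 63x oil objective and 0.3 µm steps.

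If they still look alike, repeat with titered vector at an MOI of 10 to 50, fixing at 2 to 4 hours.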